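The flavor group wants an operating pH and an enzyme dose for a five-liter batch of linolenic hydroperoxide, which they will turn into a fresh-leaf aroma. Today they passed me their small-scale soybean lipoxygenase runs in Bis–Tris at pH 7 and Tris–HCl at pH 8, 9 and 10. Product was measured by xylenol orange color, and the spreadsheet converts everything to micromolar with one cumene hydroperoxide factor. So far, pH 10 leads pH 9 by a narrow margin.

Both of my answers rest on that conversion factor. Color per micromole depends on the buffer and pH that the aliquot came from, even after it meets a large excess of acid. Across Tris from pH 8 to 10, it can roughly double. The narrow lead could therefore reverse, and if I overestimate the rate twofold, I will order half the enzyme we need.

First I will get their buffer bottles and run four standard series with blanks, each at the reaction's buffer concentration. I will repeat the reactions alongside, subtract the no-enzyme readings and divide by the linear slope belonging to each condition. Borrowed correction factors have too little evidence behind them to size a batch.

The dose also requires true product amounts, and linolenic hydroperoxide gives around a fifth less color than cumene hydroperoxide. I will use the linolenic product as my standard and check that a known amount reads correctly in all four buffers. Then I can choose the pH and calculate the dose as the required micromoles per minute divided by the corrected activity per milligram.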